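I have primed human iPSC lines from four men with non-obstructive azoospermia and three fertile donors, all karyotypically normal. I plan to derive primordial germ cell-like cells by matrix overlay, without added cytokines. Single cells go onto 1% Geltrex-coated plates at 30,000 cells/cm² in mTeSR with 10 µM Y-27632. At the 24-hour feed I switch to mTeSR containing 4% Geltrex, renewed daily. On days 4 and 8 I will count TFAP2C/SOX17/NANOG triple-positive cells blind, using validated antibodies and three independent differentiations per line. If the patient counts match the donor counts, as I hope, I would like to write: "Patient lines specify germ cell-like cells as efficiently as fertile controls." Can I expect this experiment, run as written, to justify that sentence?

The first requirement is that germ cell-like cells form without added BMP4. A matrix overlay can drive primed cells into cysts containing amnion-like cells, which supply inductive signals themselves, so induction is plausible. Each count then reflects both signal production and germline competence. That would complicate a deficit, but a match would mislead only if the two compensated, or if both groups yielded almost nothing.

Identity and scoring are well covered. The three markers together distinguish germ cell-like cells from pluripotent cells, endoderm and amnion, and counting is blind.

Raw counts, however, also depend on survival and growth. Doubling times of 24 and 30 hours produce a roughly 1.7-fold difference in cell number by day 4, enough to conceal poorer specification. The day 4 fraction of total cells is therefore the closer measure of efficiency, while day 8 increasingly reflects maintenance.

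Neither measure helps if both groups yield almost nothing, so that possibility has to be settled for this particular schedule. With no cytokines, induction rests on the overlay, and the plan assumes that cells attached for 24 hours respond to it as freshly seeded cells would.

Nothing in the stated facts decides that assumption, and the answer comes only from experiments, which so far are few. Cells overlaid within a few hours tend to form mixed cysts containing germ cell-like cells. Cells overlaid the next day form epiblast-like or amniotic cysts essentially without them, for reasons that remain unclear. The hoped-for match would thus probably appear, but only because the assay had failed in all seven lines, and it would not justify the sentence.

The overlay should be brought forward to about two hours after seeding, using mTeSR with 4% Geltrex and retaining 10 µM Y-27632 until the 24-hour feed, because the cells are still newly dissociated. Daily renewal then continues as planned. A small donor pilot comparing the two-hour and 24-hour overlays would reveal the difference, with a few percent of cells expected to be triple-positive around day 3 after the earlier one. Patient efficiency becomes interpretable once donors are clearly above background.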